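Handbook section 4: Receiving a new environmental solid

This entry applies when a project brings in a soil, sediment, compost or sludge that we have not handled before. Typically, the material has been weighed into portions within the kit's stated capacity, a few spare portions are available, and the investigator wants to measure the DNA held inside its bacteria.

1. Spike replicates with known numbers of gram-positive and gram-negative cells, because free DNA cannot test lysis.
2. Wash, settle solids at 500×g, and pellet the supernatant at 10,000×g to collect cells before lysis.
3. Extract pellet, solids and both in identical buffers, because even normal loads of solids can lose more DNA than they contribute.
4. Omit solids, or extract them separately, if combining lowers spike recovery. Sediment may lose nearly everything, whereas soil, compost and sludge can benefit.
5. Repeat for each matrix and check native 16S yields, because results vary between laboratories.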